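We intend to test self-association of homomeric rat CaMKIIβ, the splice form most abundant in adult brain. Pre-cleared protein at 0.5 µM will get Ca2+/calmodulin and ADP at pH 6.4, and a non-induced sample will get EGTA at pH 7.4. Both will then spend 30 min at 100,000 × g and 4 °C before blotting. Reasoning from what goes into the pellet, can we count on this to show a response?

Yes, you should expect a clear one. For this protein and these conditions, induction distinctly enlarges the pellet at 100,000 × g, although it makes hardly any difference at 16,000 × g. The response will be weaker than α's.

To see what it means, write the induced pellet as C + F, where C is collected clusters and F is free holoenzyme that also comes down. Call the control pellet B. The measured gain is then C + (F − B). Because background depends on the spin, B has to come from the same force, as it does in your plan.

The gain equals C only if F equals B. That part is unsettled, since the inducing conditions might make free holoenzymes sediment more easily. Your control also differs in pH, so an EGTA tube at pH 6.4 is needed to credit the gain to Ca2+/calmodulin and ADP.

Add that tube, keep the 30 min run at 100,000 × g, and report the result as induced pelleting relative to the controls.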